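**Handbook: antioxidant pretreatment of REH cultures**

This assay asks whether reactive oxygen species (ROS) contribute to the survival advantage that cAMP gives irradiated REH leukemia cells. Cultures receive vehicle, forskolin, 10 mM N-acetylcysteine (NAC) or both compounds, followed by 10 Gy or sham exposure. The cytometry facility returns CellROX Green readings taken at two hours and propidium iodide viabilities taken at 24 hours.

1. Keep NAC as the scavenger. It mimics lost protection by killing these cells when paired with 8-CPT-cAMP or its EPAC-selective relative, but forskolin has no such interaction.
2. Calculate killing as 1 − (irradiated viability / matched sham viability), so that each treatment has its own baseline.
3. Compare how much forskolin reduces killing with and without NAC, since that reduction measures protection.
4. Interpret the result as usual. If ROS and protection both fall, a contribution from ROS is supported. Confirm it with another compatible scavenger.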